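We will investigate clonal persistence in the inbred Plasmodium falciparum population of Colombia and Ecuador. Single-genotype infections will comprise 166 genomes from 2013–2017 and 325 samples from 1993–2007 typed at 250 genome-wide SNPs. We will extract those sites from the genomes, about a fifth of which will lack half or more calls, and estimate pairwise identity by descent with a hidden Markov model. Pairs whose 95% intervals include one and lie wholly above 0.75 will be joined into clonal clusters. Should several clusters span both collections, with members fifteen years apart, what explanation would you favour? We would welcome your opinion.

Let's follow a genotype from patient to cluster. It first has to pass through mosquitoes, where meiosis is obligatory. If the blood meal holds only one genotype, however, selfing returns essentially the same genome. With low transmission and few mixed infections, that can continue for many years. Could crossing instead rebuild the same genotype later? That would require matching segments across fourteen chromosomes, which is improbable unless the parents were already nearly identical.

Next we reduce the genome to 250 sites, leaving behind new mutations and short recombinant tracts. Could merely related parasites now look clonal? Siblings sharing half their genomes should differ at many informative markers. Very close inbred relatives could slip through, so our clusters mean identical or nearly so, but that still implies a long-lived lineage.

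Then we lose calls, and join pairs into clusters. A sparsely typed genome could match two different lineages and bridge them. With around a hundred sites left, the 0.75 lower bound should reject most ambiguous pairs, although intervals can be overconfident when only a handful remain. To explain several clusters, such samples would have to supply the old–recent links in every one, which is unlikely when four fifths of genomes are better covered. We can confirm that the fifteen-year pairs match directly and survive removal of the sparse fifth.

We would favour real persistence of clonal lineages for at least fifteen years, maintained by selfing with little effective outcrossing. Drug selection may have helped, but persistence alone does not demonstrate it.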